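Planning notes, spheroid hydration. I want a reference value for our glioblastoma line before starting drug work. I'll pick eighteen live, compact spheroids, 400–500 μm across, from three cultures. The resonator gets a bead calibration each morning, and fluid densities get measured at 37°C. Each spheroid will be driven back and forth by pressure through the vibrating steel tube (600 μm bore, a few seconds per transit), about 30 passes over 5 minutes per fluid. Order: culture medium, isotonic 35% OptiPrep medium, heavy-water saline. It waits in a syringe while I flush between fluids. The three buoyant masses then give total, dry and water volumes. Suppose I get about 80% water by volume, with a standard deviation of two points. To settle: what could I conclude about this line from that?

Suppose our 80% turned out wrong despite perfect beads and fluid densities. Those controls can't see the spheroid changing between fluids, so we look there.

Could ninety passes strip cells off? Losing about 5% of the material before the last fluid would shift us by roughly two or three points. But assuming a few centimetres per transit, wall shear is roughly tenths of a pascal, somewhat more in the gap around the spheroid. That is gentle for compact tissue, and shedding would show as drift across passes.

Could heavy water exchange be incomplete? Over a 250 μm radius, the time constant is roughly ten seconds, so five minutes is ample if we use the plateau readings. The brief syringe waits and isotonic OptiPrep also give little reason for swelling or shrinkage.

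We can therefore conclude that compact 400–500 μm spheroids of this line are about 80% water and 20% dry material by volume under these culture conditions, which is a sound reference for the drug work. The two-point spread includes both biological variation and measurement noise. The value describes the whole spheroid, including any trapped fluid that OptiPrep doesn't reach, so we should compare it with size-matched spheroids measured the same way.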